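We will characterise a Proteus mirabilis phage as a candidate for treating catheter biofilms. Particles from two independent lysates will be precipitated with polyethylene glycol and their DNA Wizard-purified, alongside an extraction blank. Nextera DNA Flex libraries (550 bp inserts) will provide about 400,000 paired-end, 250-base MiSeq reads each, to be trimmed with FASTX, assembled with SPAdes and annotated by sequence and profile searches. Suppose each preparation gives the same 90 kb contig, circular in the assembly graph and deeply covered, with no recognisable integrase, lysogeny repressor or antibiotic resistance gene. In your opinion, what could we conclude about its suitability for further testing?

Let's start with what we would have in hand. Even 400,000 reads of 250 bases give roughly thousandfold coverage of 90 kb if most are phage. With a closed graph and two matching preparations, we are unlikely to be missing a lysogeny module.

Could we have sequenced something from the host? PEG carries over bacterial DNA and induced prophages, and the blank would show neither. However, chromosomal debris would give scattered, shallow contigs, and a prophage would usually carry an integrase or repressor. Provided we see the expected terminase, capsid and tail genes, this is very probably our phage.

Could it be temperate through genes we cannot recognise? Many phage genes have no assigned function, but profile searches detect even quite divergent integrases and repressors, so that risk is small.

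We can therefore conclude that this is probably a lytic phage, with an essentially complete sequence and no known resistance genes, and that it is suitable for further testing. The circle is consistent with linear DNA carrying terminal repeats or circular permutation, so we leave the physical ends unassigned. Next we check the annotation for toxin genes and test host range, transduction and killing of catheter biofilms in urine.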